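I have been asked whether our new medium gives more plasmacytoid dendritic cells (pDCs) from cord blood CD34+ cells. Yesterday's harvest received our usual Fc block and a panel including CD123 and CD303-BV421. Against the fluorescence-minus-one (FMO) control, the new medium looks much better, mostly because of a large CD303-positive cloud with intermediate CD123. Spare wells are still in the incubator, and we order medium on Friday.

The advantage rests on the cells I should trust least. CD123-intermediate cells can bind CD303 antibody nonspecifically, probably through CD64, even after conventional blocking. My FMO contains no CD303 antibody, so it cannot show that. Including them could inflate the count by (high + intermediate)/high.

I will split cells from each medium among no block, our usual block, purified human IgG, TruStain FcX, and IgG plus FcX. The combination is the key tube, since it should nearly erase false signal while sparing CD123-high staining. I will use 2.5 µL of each blocker in 50 µL total, titrate the IgG, incubate for 15 minutes at room temperature, and stain without washing.

Within live, lineage-negative, CD11c-negative cells, I will compare CD303 intensity and percent positive for each CD123 population. If the cloud's signal collapses, I will call it CD303-negative. If it persists, I will sort for CLEC4C mRNA. The recipe has had little testing across protocols, so my own tubes must decide. Friday's order will follow the yield of CD123-high cells retaining CD303.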